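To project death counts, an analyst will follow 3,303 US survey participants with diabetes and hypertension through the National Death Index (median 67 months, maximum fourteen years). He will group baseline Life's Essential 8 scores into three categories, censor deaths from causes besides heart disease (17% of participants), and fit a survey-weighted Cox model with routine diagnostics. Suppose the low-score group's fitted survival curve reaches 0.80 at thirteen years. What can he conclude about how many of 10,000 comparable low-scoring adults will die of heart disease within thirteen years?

The tempting calculation is 10,000 × (1 − 0.80) = 2,000. However, censoring other deaths makes the curve describe a population in which those people remain available to die of heart disease. In the real population they do not. The Cox model can estimate the cause-specific hazard correctly and pass its diagnostics while this conversion overcounts, and nothing cancels the error in an absolute projection.

Its size depends on competing mortality. Losing 17% over about six years implies a rate of roughly 0.03 per year, against 0.017 for heart disease from the fitted curve. With constant rates, about 46% would die within thirteen years, and about 36% of those deaths would be cardiac, giving a risk near 17%. Low scorers probably have higher competing mortality, and a rate of 0.05 would give about 15%. Sparse follow-up at thirteen years adds imprecision, though in no particular direction.

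He can therefore conclude that 2,000 is an overestimate, with roughly 1,500 to 1,700 more plausible, but the curve alone does not determine the count. He should estimate the low-score group's survey-weighted cumulative incidence, using the Aalen–Johansen estimator or combined cause-specific models for both kinds of death, and multiply that by 10,000.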